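Dear student,

A few micrograms of a greasy antibacterial peptide, placed in a well cut into agar, can clear a broad circle of bacteria. Ten times as much can clear nothing. Nobody knows why, and anyone who tried only the generous dose would throw away an antibiotic.

Something similar happens when an ethanolic plant extract is added to intestinal cells. Modest doses can make their membranes leak while large ones look harmless, possibly because the damaging ingredients precipitate. In both cases, a material with little liking for water shows less of its effect when more is supplied. Now to your plan.

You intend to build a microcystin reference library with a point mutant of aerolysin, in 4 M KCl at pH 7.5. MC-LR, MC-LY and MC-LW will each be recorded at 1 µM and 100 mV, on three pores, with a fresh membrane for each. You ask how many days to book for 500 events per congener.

Any booking assumes that one high loading of rather hydrophobic molecules will give usable signal. Such materials can have a ceiling to their useful range, and replicates taken above it only repeat the failure. Your clean blockades correspond to the clear circle or the leakage, and your micromolar standards to the top dose. I suspect that you would collect very few and blame the mutant.

Your trouble needn't involve precipitation, so a clear solution proves little. Wild-type aerolysin in this electrolyte captures microcystins efficiently and holds them a long time. Excess produces two-level blockades that often fail to clear, perhaps through aromatic sticking or a second molecule entering. It needs about 50 nM MC-LR and at most 25 nM MC-LY or MC-LW, with 160 mV when those two are included.

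Your mutant may differ, so book a pilot day first. Try those settings, with twofold steps on either side, and dilute further if events step or stick. Then calculate your booking from the rate of single-level events that return to baseline.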